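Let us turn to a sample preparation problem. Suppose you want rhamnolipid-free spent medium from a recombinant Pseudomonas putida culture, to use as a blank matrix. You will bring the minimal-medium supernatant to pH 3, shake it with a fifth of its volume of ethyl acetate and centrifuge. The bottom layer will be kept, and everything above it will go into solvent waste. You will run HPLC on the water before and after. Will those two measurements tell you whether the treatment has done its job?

They will, and it is worth seeing why, because the same pair of measurements can mislead someone with a different aim.

When this kind of acidic supernatant meets so little ethyl acetate, almost all the rhamnolipid leaves the water. An interphase forms between the liquids, and around a third to three quarters of the product never appears in the clear solvent. A person who wants to harvest rhamnolipid therefore cannot take depleted water as evidence of a good yield. That person has to measure the solvent.

Now look at what you are keeping. You want the bottom layer, and everything above it, interphase included, goes to waste. How much rhamnolipid reaches the clear solvent has no bearing on your blank. Your question concerns the water, and you are measuring the water.

So you carry on in the ordinary way. First, save a sample of the cell-free supernatant and note the volume to be treated. Second, adjust it to pH 3 and add one volume of ethyl acetate for every five of supernatant. Third, shake for 30 minutes at 250 rpm at room temperature, and centrifuge. Fourth, transfer the lower layer to a clean vessel without carrying over material from the boundary, and note its volume. Fifth, run the saved sample and the treated water on the HPLC.

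Multiply each concentration by its volume. The fraction removed is one minus the mass remaining in the water divided by the starting mass. For a blank, you will also want to compare the remaining concentration with the lowest level your assay needs to measure.

You have no reason to assay the waste or hunt for a better solvent yield. Report the result as removal, and once the water reads low enough for your assay, use it as your blank.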